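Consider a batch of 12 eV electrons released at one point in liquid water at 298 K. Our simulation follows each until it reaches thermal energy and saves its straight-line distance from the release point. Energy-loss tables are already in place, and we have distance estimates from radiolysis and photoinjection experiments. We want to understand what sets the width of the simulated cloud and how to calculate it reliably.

Each distance results from a random walk. For path length L, diffusion gives ⟨r²⟩ ≈ 2L/(nσ_m), where σ_m = σ_el(1 − ⟨cos θ⟩). Undersized σ_m therefore widens the cloud. Ice elastic values, rightly read as isotropic σ_m, are too small for liquid, notably below 20 eV. The shortfall varies with energy, defeating constant rescaling.

Hence obtain σ_el = 1/(nλ_el) from liquid mean free paths (n = 33.4 nm⁻³) and sample θ from their paired distributions. Because laboratories' findings vary, test against both radiolysis (7–8 nm root-mean-square here) and photoinjection (rerunning below 2.5 eV).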